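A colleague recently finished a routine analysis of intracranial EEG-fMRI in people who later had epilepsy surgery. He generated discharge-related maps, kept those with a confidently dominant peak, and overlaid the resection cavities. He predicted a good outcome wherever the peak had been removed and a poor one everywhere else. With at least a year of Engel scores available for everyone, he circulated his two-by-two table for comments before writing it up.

The row predicting poor outcome needs to be split. It mixes operations that missed every significant cluster with operations that removed some activation while sparing the peak. Because electrodes suppress signal in their vicinity, the critical region may show up as a fragment or a runner-up. Removing it can work, so the table risks being too pessimistic.

He should set aside maps whose peak lies outside but within 2 cm of the cavity while its cluster overlaps it. He should also set aside maps whose main cluster survived intact while another was resected. Each group deserves its own row, marked indeterminate.

Fisher's exact test should then compare peak-resected maps with maps having no resected cluster, on Engel I–II versus III–IV. Only the latter pattern warrants a warning of failure, and the former promises no cure. His original table can remain as a sensitivity analysis.

Support for this distinction is slim and laboratories report mixed findings. He should check outcomes row by row, try other thresholds, and locate the resected secondary clusters relative to the contacts.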